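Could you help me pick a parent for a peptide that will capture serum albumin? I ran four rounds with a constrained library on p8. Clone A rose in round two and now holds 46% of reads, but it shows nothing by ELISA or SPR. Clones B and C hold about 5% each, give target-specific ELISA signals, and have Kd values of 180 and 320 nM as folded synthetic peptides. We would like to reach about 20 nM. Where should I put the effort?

Mature B and C, and leave A in the freezer. A dominant clone that fails both assays deserves rescue when every hit binds at tens of micromolar or worse, because useful parents may then lie just beyond detection while still enriching through avidity. Your specific binders are already at 180 and 320 nM, so that detour is probably unnecessary. Transfer both to monovalent p3, check their ELISA signals, softly randomize their binding loops, and select at decreasing albumin concentrations. Then measure several descendants by SPR as folded synthetic peptides.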